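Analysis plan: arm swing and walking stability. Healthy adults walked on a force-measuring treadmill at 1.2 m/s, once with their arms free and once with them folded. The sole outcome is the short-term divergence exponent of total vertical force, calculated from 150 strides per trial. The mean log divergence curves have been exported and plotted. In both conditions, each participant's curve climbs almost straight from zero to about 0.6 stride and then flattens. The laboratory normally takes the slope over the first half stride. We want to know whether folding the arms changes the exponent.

We will retain the half-stride fit. A fixed window misleads when it covers different phases of the curves being compared. That is a concern when several force-plate signals share a window, because vertical force typically finishes its rapid rise in 0.5–0.75 stride, mediolateral centre of pressure in 1.5–2 strides, and anteroposterior centre of pressure later still. Waveform period does not predict these durations, and fitting between 10% and 90% of each curve's height is then a practical alternative.

Here there is one signal, and its plotted curves all rise nearly linearly until just beyond the end of our window. The first half stride therefore measures the same phase in every trial and includes no plateau.

For each trial, we will regress mean log separation on time from 0 to 0.5 stride by least squares and record the slope as the exponent per stride. We will subtract each participant's arms-free value from their arms-folded value, then report the mean difference, its 95% confidence interval and a paired t-test. The methods section will state the window and embedding settings.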